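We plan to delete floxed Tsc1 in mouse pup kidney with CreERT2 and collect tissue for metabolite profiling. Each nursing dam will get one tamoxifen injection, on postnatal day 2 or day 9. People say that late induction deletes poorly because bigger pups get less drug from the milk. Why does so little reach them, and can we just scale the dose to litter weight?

For Pkd1 in kidney, with one Cre line, measured deletion after one maternal injection drops from about a quarter of floxed alleles on days 1–2 to around 1% on days 8–10. The reason is less certain than the drop. Lower drug intake is plausible, but the explanation may well lie in changing Cre activity or locus accessibility, so scaling the dose is no guarantee.

1. Pilot both days in separate litters, with uninduced controls and one harvest age, because Tsc1 need not behave like Pkd1.
2. Measure Tsc1 itself in about three pups per group, from different litters, since a reporter can recombine differently.
3. Confirm both days with a calibrated recombined-junction assay. Inside/outside copy ratios, which underlie the Pkd1 figures, score retained excised circles as undeleted and can read low.
4. Design the day 9 assay for 1% or less. Collect at least 100 junction positives, which gives about 10% counting error.
5. Remeasure after any dose change, to learn whether it helped.

Use day 2 for profiling unless the pilot shows that day 9 deletes enough.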